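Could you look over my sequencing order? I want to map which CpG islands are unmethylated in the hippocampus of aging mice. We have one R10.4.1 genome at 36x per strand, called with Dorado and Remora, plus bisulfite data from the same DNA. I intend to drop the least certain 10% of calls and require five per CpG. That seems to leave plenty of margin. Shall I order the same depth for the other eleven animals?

Check your existing genome first. Even at that depth, you could lose around a tenth of island CpGs, because uncertain calls recur at the same positions. They seem to hit unmethylated sites hardest, and those are your targets. The size of the loss is poorly established across species and caller versions, so measure your own.

Use a single cutoff throughout the genome and your intended strand handling. Find sites that had at least five calls before filtering but fewer afterward. Divide their number by all sites in the category, separately for islands, GC bins, and CpG-rich and CpG-poor promoters. Keep sites that never had five apart, and judge power from the passing counts in islands.

Next, mark survivors that lost more than a tenth of their calls and see whether your map changes without them. Look up missing, marked and unmarked sites separately in the bisulfite data.

If many unmethylated CpGs are missing, test a relaxed cutoff or another caller against that reference before paying for more reads. Extra depth may bring back very few.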